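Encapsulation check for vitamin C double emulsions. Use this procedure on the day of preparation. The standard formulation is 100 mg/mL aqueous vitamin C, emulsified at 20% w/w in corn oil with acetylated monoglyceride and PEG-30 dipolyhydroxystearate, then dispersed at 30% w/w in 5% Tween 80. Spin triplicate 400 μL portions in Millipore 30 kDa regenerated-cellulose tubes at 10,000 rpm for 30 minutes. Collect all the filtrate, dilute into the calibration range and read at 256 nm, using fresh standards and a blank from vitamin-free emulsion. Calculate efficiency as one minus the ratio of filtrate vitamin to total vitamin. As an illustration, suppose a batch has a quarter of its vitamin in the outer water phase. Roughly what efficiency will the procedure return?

If this gave me a wrong answer despite good standards and blanks, I would suspect the separation, which neither tests. Each portion holds about 2.4 mg of vitamin, with 0.6 mg free in roughly 280 μL of outer phase. Complete recovery would give 75%.

Could the membrane or tube bind it? Vitamin C is tiny and hydrophilic, and regenerated cellulose binds little. A five-point error would need 120 μg adsorbed, which is implausible.

Could outer water stay behind? Some will, among the droplets and retained Tween micelles, and its vitamin counts as encapsulated. Recovering only half would give about 88%. However, the oil should cream instead of packing firmly onto the membrane, and 30 minutes is a long spin for this volume. My rough estimate is 70–90% recovery, giving 78–83%.

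Could spinning release inner vitamin? That would lower the result, but the inner droplets are stabilised by a polymeric emulsifier, and their water must still escape the oil to reach the filtrate. I would expect little release.

I therefore expect roughly 75–80%, most likely near the upper end, so the procedure gives a fair estimate with a small upward bias. Weighing the filtrate against the expected outer-phase mass would show how much was left behind.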